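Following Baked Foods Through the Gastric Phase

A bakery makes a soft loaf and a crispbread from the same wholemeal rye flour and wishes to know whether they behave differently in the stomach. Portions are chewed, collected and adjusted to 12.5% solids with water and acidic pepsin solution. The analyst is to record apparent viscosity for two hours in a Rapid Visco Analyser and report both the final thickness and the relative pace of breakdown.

The natural first choice is the smooth cup used for flour slurries. A chewed bolus, however, is cohesive, and may revolve with the paddle while the surrounding liquid stays thin. The resulting curve can look tidy yet say little about the digest.

The remedy is to add baffles. Three plastic ribs, each 1 × 1 × 50 mm, are secured vertically inside the cup, a third of a turn apart. The standard paddle then passes within about 1 mm of them and breaks the bolus against their edges. Cutting the paddle down would probably undo this benefit. The ribs must withstand warm acid and allow free rotation. Because the design is not widely validated, a preliminary run should confirm that no lump travels on the blade.

The record, taken every second and left unsmoothed, has two components. Its baseline gives viscosity, which is comparative in the altered cup. Its short spikes probably arise from briefly trapped fragments and provide a qualitative history of disintegration. With cohesive crispbread they may persist well beyond an hour.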